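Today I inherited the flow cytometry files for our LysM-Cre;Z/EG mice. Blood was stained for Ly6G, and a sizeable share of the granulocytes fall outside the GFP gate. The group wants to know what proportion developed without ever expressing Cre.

Z/EG is a randomly inserted CAG transgene, and LysM-Cre acts late, when this reporter can resist recombination. Reporters can even miss whole classes: CAG-CAT-EGFP can skip olfactory neurons under P0-Cre or Wnt1-Cre, although P0-Cre with ROSA26-lacZ marks some.

I will cross our driver to ROSA26-YFP and compare labelled fractions. Dark cells count as negative only if that reporter recombines efficiently with a control Cre acting equally late and, once recombined, lights nearly all granulocytes at this age. Experience elsewhere is mixed, so I will test both conditions here.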